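A modeler would naturally assume that a probe score marking good drug pockets in soluble proteins also works in membrane receptors. With the program FTMap, however, many proven regulatory pockets fall short, probably because other sites compete for the limited probes. A threshold learned on strong examples can disqualify weaker real ones.

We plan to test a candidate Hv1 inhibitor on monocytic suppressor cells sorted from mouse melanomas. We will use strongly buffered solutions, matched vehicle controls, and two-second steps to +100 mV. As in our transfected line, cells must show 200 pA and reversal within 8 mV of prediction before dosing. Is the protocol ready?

It is not, because it too borrows its threshold.

- The soluble proteins match the transfected line.
- The probe score matches the amplitude and reversal limits.
- The missed pockets match genuine monocytic currents, so many valid cells would probably be lost and the drug tested on an unrepresentative few.

Pockets can be reranked using existing scores, but these cells need another measurement. They often give under 100 pA, their tails are contaminated by leak, and they appear to tolerate long steps badly.

Ramp from −60 to +150 mV over two seconds, every 10–15 seconds. Subtract each sweep's leak line, fitted between −60 and −30 mV, and read near +145 mV. Accept stable cells with clear current and a reversible pH response, without requiring reversal. Confirm roughly 75% block with 200 µM ClGBI, applied last because it washes out slowly.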